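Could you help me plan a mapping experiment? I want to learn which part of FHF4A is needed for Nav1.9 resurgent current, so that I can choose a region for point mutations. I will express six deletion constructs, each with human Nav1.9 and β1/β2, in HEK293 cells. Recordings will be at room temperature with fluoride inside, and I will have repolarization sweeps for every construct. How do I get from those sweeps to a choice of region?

Most people would first rank the constructs by their largest inward current after the tail. That could send you to the wrong region. Nav1.9 in your system produces a slow, sustained current even with no FHF, so a deletion that abolishes resurgence could still score well. You would then dismiss the very segment you are looking for. Base the map on the fast, early hump instead.

1. Include full-length FHF4A and a control with either no FHF or FHF2B. For an independent positive control, dialyze cells with 1 mM of the N-terminal peptide F4A or F2A. Avoid Navβ4 peptide, which does not induce Nav1.9 resurgence at 200 µM.
2. From −120 mV, apply +30 mV for 20 ms, followed by 1 s steps spanning +10 to −100 mV. Obtain the peak transient at −30 mV in each cell.
3. Correct for linear leak using voltages at which the channels are closed.
4. Superimpose normalized full-length and negative control traces. The extra hump in the first milliseconds is your signal, and it is strongest near −85 mV.
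5. For every construct, take the largest inward current from 4 ms to a cutoff before the slow current develops, and divide by that cell's transient peak. This timing is practical, without being a proven optimum, and it can miss the top of the hump.
6. Tabulate the current after 990 ms on its own. Do not deduct it from the early value. It arrives later, and deducting it could make a partly active construct look inactive.
7. Compare each construct's early ratio with the full-length and negative control ratios. Confirm that apparently inactive constructs are expressed, since a missing protein would also give no hump.

Put your point mutations in the region whose deletion removes or most reduces the early hump while preserving expression, even if a large slow current remains.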